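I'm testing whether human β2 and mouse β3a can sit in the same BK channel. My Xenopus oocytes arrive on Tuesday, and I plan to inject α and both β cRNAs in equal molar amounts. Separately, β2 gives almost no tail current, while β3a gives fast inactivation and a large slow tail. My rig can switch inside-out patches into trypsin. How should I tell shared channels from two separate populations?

Change Tuesday's injections, because an equal mix will look essentially like β2. Although β3a inactivates faster, it competes poorly, and even a fourfold excess restores only about half its tail.

Keep β2:α around 1:1 and use β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, plus each β alone. Use one batch of oocytes and stocks prepared side by side.

Alternate pulses of 0.05 mg/ml trypsin in zero calcium with steps to +160 then −160 mV in 10 µM calcium. Normalize steady current to the fully digested level to get f. Fit the controls to [1 − exp(−t/τ)]^n, expecting n near four, and calculate a = exp(−t/τ2) and b = exp(−t/τ3).

Now convert your β2 and β3a doses using p = sQ2/(sQ2 + Q3), where s is β2's advantage. Without this correction, fits may not converge. Random sharing predicts f = [1 − pa − (1 − p)b]^4, while separate populations predict f = p(1 − a)^4 + (1 − p)(1 − b)^4. Fit each to all four ratios at once, varying only s, and compare residuals at each ratio.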